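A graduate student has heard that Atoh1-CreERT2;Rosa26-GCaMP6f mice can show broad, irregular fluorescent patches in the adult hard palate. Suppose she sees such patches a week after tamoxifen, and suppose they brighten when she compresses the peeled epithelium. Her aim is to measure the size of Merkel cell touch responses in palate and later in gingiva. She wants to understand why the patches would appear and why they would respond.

**Why would a Merkel cell driver label these patches?**

The cause is unresolved. They may be squamous descendants of progenitors that expressed Atoh1, or they may reflect leaky recombination. The labeling pattern itself is clear: in adult palate and gingiva, only around a tenth of this cross's labeled area carries the Merkel marker keratin 8.

**Do the patches brighten because Merkel cells signal to them?**

They need no such signal. Non-Merkel epithelial cells produce wave-like calcium responses to compression even in K14-Cre Atoh1 knockouts, which have no Merkel cells. The responders are probably keratinocytes, though that identification is unconfirmed. A brightening patch therefore cannot tell her the size of a Merkel cell response.

**What should she do to get her measurement?**

She can act without settling the cause. She should breed VGLUT3-Cre;Rosa26-GCaMP6f mice and stain each region for GFP and keratin 8, requiring about 90% of the labeled population to be positive. She should then measure amplitudes in single cell bodies, and in gingiva use only clusters, since most scattered cells there lack the marker.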